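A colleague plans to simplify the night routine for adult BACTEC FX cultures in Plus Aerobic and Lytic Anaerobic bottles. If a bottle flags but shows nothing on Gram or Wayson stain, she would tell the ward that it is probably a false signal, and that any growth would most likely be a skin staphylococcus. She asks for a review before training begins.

Tell the ward that candidemia remains possible, subculture the bottle and put it back in the instrument. She is right that most such bottles grow nothing, but about one in eight does grow. Roughly half of those isolates are yeasts, nearly all Candida albicans, and very few are coagulase-negative staphylococci. The stains catch staphylococci so reliably that everyday frequencies mislead here. She should calculate local miss rates for each species after each stain. Until those are ready, the night script should name C. albicans ahead of staphylococci.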